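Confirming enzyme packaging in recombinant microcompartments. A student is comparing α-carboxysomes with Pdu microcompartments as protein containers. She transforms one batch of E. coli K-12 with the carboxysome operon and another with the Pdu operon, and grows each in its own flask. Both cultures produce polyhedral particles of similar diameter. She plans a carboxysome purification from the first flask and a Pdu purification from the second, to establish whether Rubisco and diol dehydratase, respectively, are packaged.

Her plan is sound. A single purification becomes misleading when the same cells build both compartments, because it may recover one population and miss the other despite their similar size. Such a culture must be divided and processed both ways. Here, each strain has received only one operon, and K-12 has neither of its own. Neither flask contains the other population to overlook, so one matching procedure per flask is enough.

She should sonicate the carboxysome cells in the usual TEMB buffer with CelLytic B, remove debris, sediment the particles at 47,000 × g and band them on 10–50% sucrose. The peak fractions are then assayed for Rubisco.

The Pdu cells are lysed gently with B-PER II and lysozyme. After clarification, the particles are collected at 20,000 × g, washed and assayed for diol dehydratase.

In each case, activity that accompanies shell proteins on an immunoblot and intact particles under the electron microscope supports packaging. Samples of lysate and supernatant allow the usual accounting of yield.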